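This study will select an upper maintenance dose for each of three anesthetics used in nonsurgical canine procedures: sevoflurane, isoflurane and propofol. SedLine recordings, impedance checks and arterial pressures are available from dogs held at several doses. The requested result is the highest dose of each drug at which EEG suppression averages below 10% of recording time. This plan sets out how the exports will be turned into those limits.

No epoch will be excluded on artifact percentage alone. SedLine sometimes flags heavily suppressed EEG in immobile dogs, so automatic cleaning could understate suppression and set the limits too high. Nor will low artifact be accepted as evidence against heavy suppression. Average artifact at peak suppression may be well above awake values with sevoflurane but below them with isoflurane and propofol. That difference is unexplained and thinly supported, so each drug will be checked separately.

Reviewers will read raw EEG together with suppression ratio and muscle activity. Nearly flat stretches with little muscle activity and acceptable impedance will be retained as probable suppression and checked against dose and pressure. High muscle activity will indicate probable movement, and poor impedance a probable electrode fault.

Suppression will be calculated from the trace as 100 × suppressed time / total time, compared with the monitor's ratio, and summarized per dog and dose before averaging. We will report time lost at each dose and derive the limits with and without exclusions. Where they disagree, the reviewed traces will decide.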